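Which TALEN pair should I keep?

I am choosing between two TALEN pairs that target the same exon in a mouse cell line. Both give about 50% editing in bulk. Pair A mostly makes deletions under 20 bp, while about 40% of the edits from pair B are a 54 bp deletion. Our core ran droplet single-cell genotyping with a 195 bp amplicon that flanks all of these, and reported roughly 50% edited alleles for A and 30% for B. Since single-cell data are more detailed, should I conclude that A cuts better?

Not yet, because 30% is what B would show if only its small indels were counted. Take the bulk edited fraction E and the share L of edits that delete more than about 40 bp. With those alleles misread as unedited, the expected report is E × (1 − L), or 0.50 × 0.60 = 0.30.

Droplet amplicon assays can overlook long deletions even when the primers flank them. Yours leaves 141 bp, and anything under roughly 170 bp is questionable. A poorly recovered allele can then fail the per-cell read filters. The concern is the shortened product, so it should apply whichever nuclease made the cut.

The size limits are tentative and bulk PCR is imperfect too, so verify this. Ask the core for indel-length histograms and compare them with bulk reads from the same cells. Selective loss of the 54 bp allele implicates detection. Also request raw junction reads, per-cell depths and uncalled cells to see whether filtering removed it. Until that amplicon is validated, expect B to read near 30%, and do not rank the pairs by its rates or zygosity calls.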